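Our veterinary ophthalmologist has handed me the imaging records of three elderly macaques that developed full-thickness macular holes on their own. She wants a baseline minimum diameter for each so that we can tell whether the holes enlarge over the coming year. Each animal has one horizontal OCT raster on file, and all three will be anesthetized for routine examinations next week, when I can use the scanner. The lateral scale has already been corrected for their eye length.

I must find the direction in which each hole is widest before I place a caliper. The "minimum" refers only to depth, so I want the waist within that widest meridian. An oval hole can point anywhere, and the stored horizontal sections will undersize it unless it happens to lie along them. They could also miss enlargement that is mainly vertical. Packing the lines closer would only help me hit the center.

Next week I will take about 24 radial sections per eye, centered by hand on the hole, and repeat any set in which the eye drifts. In the 1:1 µm display, I will pick the widest meridian and measure its narrowest gap parallel to the pigment epithelium, clear of any operculum. Dividing the perpendicular gap by that value will tell me how round each hole is.

Standard rasters read roughly 50 µm low in people, but I have no grounds for transferring that figure to macaques. I will label the old readings as approximate lower bounds and repeat the raster at the same sitting to see our own difference. Follow-up will compare radial with radial, so that a change of scan does not pass for growth.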